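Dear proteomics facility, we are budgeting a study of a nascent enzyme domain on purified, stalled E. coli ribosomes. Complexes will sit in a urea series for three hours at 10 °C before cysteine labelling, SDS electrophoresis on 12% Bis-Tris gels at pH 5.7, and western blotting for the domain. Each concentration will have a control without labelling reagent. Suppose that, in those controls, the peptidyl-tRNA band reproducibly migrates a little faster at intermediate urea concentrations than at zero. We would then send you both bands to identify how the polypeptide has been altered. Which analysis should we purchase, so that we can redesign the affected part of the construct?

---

What would a faster band usually suggest? I would think of proteolysis. Urea loosens the domain, a contaminating protease clips it, and mass spectrometry maps the cut. But this band contains both polypeptide and tRNA. Could the polypeptide be unchanged?

Yes, if the tRNA is shortened. E. coli ribosome preparations often carry RNase I, which stays largely latent on intact ribosomes. Urea can disrupt the particles, freeing the nuclease and exposing the tRNA. Three hours gives it time, even at 10 °C. Higher urea could then inactivate it. That would produce a shift at intermediate concentrations. A trimmed tRNA would remain attached through its 3′ end, and the domain antibody would still detect the product.

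What else could do it? Carbamylation should be slow in the cold and should increase with urea. Losing the whole tRNA would cause a large shift, and the acidic gel protects the ester bond. The labelling reagent is absent from these controls. An internal disulfide is possible if the domain has suitable cysteines and the samples are not reduced. Proteolysis also remains possible, but it requires a protease to survive purification. The RNA explanation uses an enzyme known to accompany these ribosomes.

I therefore think tRNA cleavage is the most likely cause, although the shift alone cannot prove it. I would not purchase protein analysis or redesign the construct yet. Take the zero and intermediate urea samples, remove the tRNA completely with RNase A or mild alkali, and compare the released chains on a reducing western blot. I expect them to migrate together. If they do, the difference most likely lies in the RNA, and preparing ribosomes from an RNase I deficient strain is the sensible fix. Only a difference that persists would justify paying for peptide mapping.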